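When does equal treatment give an unequal test? Indole protects Pseudomonas against an antibiotic, but mutations can shift the protective dose, possibly by altering a balance between defence and stress. Tested only at the parent strain's dose, a mutant can seem to have lost protection altogether.

Similarly, enzymes that soften plant tissue differ widely in preferred acidity. Injected into leaves in one buffer, a capable enzyme can look almost dead. Both comparisons penalize whichever candidate is furthest from its preferred conditions.

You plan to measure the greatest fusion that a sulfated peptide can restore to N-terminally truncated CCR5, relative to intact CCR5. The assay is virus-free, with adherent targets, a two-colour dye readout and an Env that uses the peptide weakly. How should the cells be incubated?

Here too, unlike candidates could inherit one setting. The truncated receptor is the mutant, and intact CCR5's customary 18°C hold is the borrowed dose, which would probably understate rescue. Timing matters separately: engagement of truncated CCR5 appears to take hours and to require peptide, although this rests on one Env.

1. Find each receptor's warmest fusion-free temperature. Expect about 27°C for truncated CCR5 with peptide, and 18°C for intact.
2. Add 200 μM peptide when combining the cells, since late addition forfeits the benefit.
3. Hold each at its own temperature for two hours.
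4. Warm to 37°C for two hours with peptide still present, then image.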